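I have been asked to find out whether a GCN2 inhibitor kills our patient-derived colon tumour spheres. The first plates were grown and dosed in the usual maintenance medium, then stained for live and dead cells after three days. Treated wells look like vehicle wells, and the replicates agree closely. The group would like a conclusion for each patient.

Before concluding anything, I need the medium recipe. Maintenance medium often contains the ROCK inhibitor Y-27632, added to keep cells alive, and it can abolish the core death that GCN2 inhibition otherwise causes. Every replicate would share that artefact. If it was there, my interim report is "no killing detected in the presence of Y-27632; sensitivity undetermined."

I can keep the rich medium, because compact spheres make their own nutrient gradients. My plan is as follows.

1. I will let spheres compact for about three days, then wash out Y-27632.
2. Each patient gets vehicle and drug, both with and without Y-27632. Withdrawal alone must be tolerated, and size and compaction must be comparable.
3. At 72 hours I will stain live and dead cells, scoring core and rim separately. Corrected dead-cell fluorescence is integrated density − (object area × mean background). Each drug arm is compared with its own vehicle. Killing that appears only without the supplement indicates masking.
4. I will establish TP53 status and include a responsive, TP53 wild-type spheroid control. Killing appears to need functional TP53, so mutants may stay negative.
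5. I will confirm core apoptosis with cleaved caspase-3.
6. For remaining negatives, I will check that the drug blocks starvation-induced ATF4. Glutamine restriction is only exploratory, since labs disagree on whether GCN2 inhibition then kills or protects. If I try it, I need a starved vehicle arm and knockdown confirmation, and must look for both outcomes.
7. I will measure growth separately and check it by knockdown, because compounds differ and GCN2 can support proliferation independently of ATF4.

The evidence for masking is thin, results elsewhere are mixed, and the necessary washout time is unknown. My four arms will have to show whether it applies here.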